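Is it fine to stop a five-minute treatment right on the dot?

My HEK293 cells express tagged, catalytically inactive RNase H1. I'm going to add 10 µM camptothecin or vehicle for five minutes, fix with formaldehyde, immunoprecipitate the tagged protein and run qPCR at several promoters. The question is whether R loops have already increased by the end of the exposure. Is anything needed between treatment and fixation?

Accepted answer: No, you can fix right away. The case that needs an extra step is DRIP on unfixed cells. There, lysing immediately after this same camptothecin pulse misses transient gains and reduces stable ones at selected loci, so the cells get a PBS wash and 15 drug-free minutes first.

You are crosslinking the cells and pulling down inactive RNase H1, which is R-ChIP, and that assay detects the gains without recovery. A washout would also blur your question. Hybrids may form or lengthen after the drug comes off, and you could no longer say that an increase was there at five minutes.

Process the vehicle dishes on the same schedule, save input chromatin from each sample, and compare treated with vehicle enrichment at each promoter. If someone in your lab has DRIP values for those sites, bear in mind that the magnitudes from the two assays aren't directly comparable.

As soon as the five minutes are up, crosslink with 1% formaldehyde for 15 minutes at room temperature and continue with your normal protocol.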